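Cell biologists tend to assume that more mitochondrial leakage means more cytochrome c in the cytosol. In amyloid-treated microglia, the brain's immune cells, the escaped protein probably moves on into shed vesicles, so cytosolic measurements can put cell lines in the wrong order.

Similarly, yeast can pack new histones onto repaired DNA with no rise in the acetyl mark that identifies them, probably because it is promptly removed. Both assays count what lingers and miss what passes through.

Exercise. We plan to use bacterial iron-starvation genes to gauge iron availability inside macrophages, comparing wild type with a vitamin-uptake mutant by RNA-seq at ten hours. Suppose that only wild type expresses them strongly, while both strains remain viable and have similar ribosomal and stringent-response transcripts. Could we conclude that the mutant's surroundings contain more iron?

Solution. The inference assumes a working sensor, vouched for only by molecules that are present, and presence doesn't establish current production. Ribosomal transcripts here correspond to the cytosolic protein or the histone mark, with the added weakness of being measured as proportions. A shut-down mutant would ignore iron scarcity, and we would overestimate its supply.

We could conclude only that expression is reduced, since those normal transcripts do not exclude a general loss of induction. Equip both strains with an anhydrotetracycline-responsive reporter, and apply 300 ng/mL or vehicle for two hours, at one and ten hours. Viable mutants that respond only early, when wild type responds both times, are quiescent. A preserved late response would justify investigating local iron or specific regulation.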